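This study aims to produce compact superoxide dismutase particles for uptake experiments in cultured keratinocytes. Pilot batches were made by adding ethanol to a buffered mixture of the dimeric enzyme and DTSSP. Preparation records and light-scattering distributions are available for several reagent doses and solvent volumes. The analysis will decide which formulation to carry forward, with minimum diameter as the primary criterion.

We will first plot diameter against the DTSSP dose present during ethanol addition, since more crosslinker can enlarge particles, probably by bridging clusters. Simply picking the best pilot would miss the likeliest winner, which has none at that stage. We will therefore add replicate batches desolvated without DTSSP, pelleted, sonicated into amine-free aqueous buffer, and only then crosslinked at 5 mM for one hour at 4 °C. Because the trend rests on one other protein, we will adopt this route once sizing in a common buffer and protein recovery support it.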